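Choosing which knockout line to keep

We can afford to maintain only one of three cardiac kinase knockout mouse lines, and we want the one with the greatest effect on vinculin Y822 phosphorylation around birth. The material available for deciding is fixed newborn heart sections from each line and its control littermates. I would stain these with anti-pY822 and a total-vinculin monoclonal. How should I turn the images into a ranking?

Rank them by pY822 across whole cardiomyocytes. In newborn heart, the bulk of this staining forms cytoplasmic puncta, whereas your monoclonal highlights adhesions. If you score only where they coincide, a knockout that eliminates the puncta could look ineffective, and you could drop your best line.

Obtain newborn homozygous Y822F sections if possible, since the puncta disappear when that site is mutated, and run single-stain and no-primary controls. Threshold against the negatives, then calculate phospho-intensity per myocyte area with no vinculin mask. Keep the line showing the largest consistent reduction relative to its own littermates.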